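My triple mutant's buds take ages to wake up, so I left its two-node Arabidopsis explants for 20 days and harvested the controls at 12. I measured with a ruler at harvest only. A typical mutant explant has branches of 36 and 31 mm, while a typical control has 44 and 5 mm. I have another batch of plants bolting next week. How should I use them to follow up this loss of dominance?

Spend that batch on daily measurements of both buds, because loss of dominance isn't established yet. Suppose your mutant stood at 36 and 2 mm when its leader stopped, and the other bud grew afterward. Its relative growth index (longer branch over total length) would have dropped from 0.95 to 0.54. Some genotypes do this often, and your eight extra days leave time for it without ensuring a comparable stage.

Trace upper against lower length, day by day, for every explant. Count how many travel diagonally, stay beside an axis, or leave an axis abruptly for the diagonal. Only the first pattern supports weak competition. The third suggests inhibition and release, especially if time curves show one bud accelerating as the other stalls.

Follow the index through time in explants with a bud exceeding about 2.5 mm/day. Values from before the leader stops are a useful, though unvalidated, supplement. Keep percentage activation, lag and maximum rate as separate results.

Finally, set up single-node explants too, to learn whether mutant branches start late or stop early on their own.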